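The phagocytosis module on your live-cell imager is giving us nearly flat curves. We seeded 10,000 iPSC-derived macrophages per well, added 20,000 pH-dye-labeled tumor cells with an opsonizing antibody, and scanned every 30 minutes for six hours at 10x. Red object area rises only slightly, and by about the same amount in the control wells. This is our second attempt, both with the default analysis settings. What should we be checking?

Check the images and analysis mask first, because default settings can merge dim, uneaten targets with bright, engulfed ones and flatten the curves. If you see bright red cells inside macrophages at two to four hours, reanalyze your existing scans. Use background subtraction, set the threshold just above free targets, and plot integrated red intensity.

If nothing is bright, suspect the labeling. Put leftover targets in pH 4.5 to 5 buffer, where they should brighten sharply compared with pH 7.4. If they don't, titrate fresh dye on washed cells in protein-free, amine-free buffer. If they are already bright at neutral pH, reduce the dye and check viability.

If the dye works, uptake is probably low. Confirm antibody binding by flow and use an active Fc, such as human IgG1, at 0.01 to 10 µg/mL. Try 50,000 targets per well, since contact may be limiting, and add Fc-silent CD47 blockade to test for target resistance.

On the next plate, include targets alone, an isotype control, pH-dye bioparticles and, ideally, rituximab with Raji cells. Failed bioparticle uptake points to the macrophages or imaging, while good Raji uptake points to your antibody or target. Let the cells settle briefly and scan promptly, since uptake can start within minutes. If imaging remains ambiguous, run a two-color flow assay at two hours.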